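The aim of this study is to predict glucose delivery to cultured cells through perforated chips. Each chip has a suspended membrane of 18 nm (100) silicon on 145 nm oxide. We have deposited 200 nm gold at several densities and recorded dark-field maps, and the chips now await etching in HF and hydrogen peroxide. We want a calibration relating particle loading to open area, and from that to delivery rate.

Open area will be calculated as Nπr², for N pores of radius r, only after roundness is verified. An HF-rich bath borrowed from bulk etching cannot ensure it. At roughly 0.15 M peroxide, gold moves across these films and opens thin slits, and one micrometer-long slit can have the area of hundreds of pores.

We will therefore limit peroxide to about 20 mM while retaining 19 M HF, freshly mixing water, 49% HF and 30% peroxide in a 160:320:1 volume ratio. Chips with protected backside oxide will receive 10–20 µL for about one minute. Full HF controls apply because small skin exposures can be lethal.

Since this setting has only qualitative backing, a pilot chip will be screened in SEM fields several micrometers wide. Slits will trigger a repeat at half the peroxide and identical HF. Surface tracks alone will not disqualify a chip whose oxide undercuts are circular.

N will be the number of circular undercuts wider than 180 nm under differential interference contrast, and r will come from TEM. We will then regress glucose flux on open area.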